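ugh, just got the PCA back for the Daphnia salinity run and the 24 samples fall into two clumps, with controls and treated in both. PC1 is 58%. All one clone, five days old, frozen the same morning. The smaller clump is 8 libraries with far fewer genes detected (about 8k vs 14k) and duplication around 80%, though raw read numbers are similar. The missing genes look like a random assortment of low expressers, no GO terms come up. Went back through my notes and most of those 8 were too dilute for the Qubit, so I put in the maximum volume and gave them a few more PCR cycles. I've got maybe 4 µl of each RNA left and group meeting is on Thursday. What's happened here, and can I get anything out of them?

Those eight are almost certainly low-complexity libraries caused by too little input RNA. Few molecules made it into the prep, rare transcripts dropped out by chance, and the extra PCR cycles copied what remained. That explains the duplication and the random missing genes. They still hold information on abundant genes, but deeper sequencing or batch correction won't bring back the rest.

For Thursday, make the 16 good libraries your main analysis. First check how they divide between treatments. With at least three or four per group, rerun the PCA and DESeq2 on those alone and see whether salinity emerges. If the weak samples are mostly salt-treated, mention it, since smaller animals may have yielded less RNA and dropping them could understate the response. Plot PC1 against genes detected, coloured by PCR cycles, and you have one slide that justifies the exclusion.

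Then run all 24 as a sensitivity check, keeping only genes well detected in both clumps and adding library quality as a factor alongside treatment. Similar fold changes would be reassuring, and where they disagree, trust the 16. This is also your fallback if exclusion leaves a group too small. Deduplicate only if you have UMIs, as otherwise you'll discard real counts from abundant genes.

Don't put the remaining 4 µl through the same prep. If you need those replicates, run 1 µl on a Bioanalyzer Pico chip, especially for any that were measurable on the Qubit, where degradation or cleanup losses could be responsible. Judge the trace by eye, since arthropod 28S can split and make the RIN misleading. A nanogram or so of intact RNA is enough for a low-input kit such as SMART-Seq, but remake a few good samples from each treatment alongside so you can estimate the kit effect.

If the 16 are reasonably balanced, I'd skip the rescue. Next time, pool more animals per tube, elute in about 15 µl and give every library the same input and cycle number.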